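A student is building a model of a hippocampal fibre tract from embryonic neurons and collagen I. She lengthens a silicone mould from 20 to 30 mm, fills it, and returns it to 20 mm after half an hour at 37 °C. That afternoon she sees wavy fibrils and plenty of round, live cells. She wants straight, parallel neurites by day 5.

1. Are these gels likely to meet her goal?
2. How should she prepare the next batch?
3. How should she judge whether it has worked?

**Answer 1.** They probably will not, and she should recast. She released a 50% stretch after the collagen had set, which can leave few neurons alive by day 3. Rounded cells are vulnerable too, and they can appear viable for hours. The wavy fibrils suggest that the completed network buckled. It probably also stressed the cells, although the reason they die is unproven. The same stretch released during early assembly preserves survival, so timing is her main correction.

**Answer 2.** She should take a well about 0.35 mm deep in 1 mm PDMS and coat it for two hours with 2 mg/ml dopamine in 10 mM Tris, pH 8.5, to anchor the collagen. After rinsing and drying it, she should stretch it to 26–28 mm, since alignment levels off beyond about 30%. She then loads ice-cold, neutralized 2.5 mg/ml collagen carrying 2–4 million cells/ml.

The decisive step is to **release after about five minutes at room temperature, while the mixture is partly fluid**. Short fibrils apparently rotate at this stage and guide later assembly. Only afterwards should she incubate for 30 minutes at 37 °C and add medium.

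Temperature, pH, concentration and batch all shift the timing. She should therefore image labelled collagen beforehand and adopt the shortest hold that aligns well. Holds of up to 15 minutes can orient fibrils, but the longer ones are not known to be safe for neurons.

**Answer 3.** On day 3 or later, she should compare live/dead staining and a metabolic assay with an unstretched control. Separately, she should measure fibril and neurite angles θ from the intended direction, perpendicular to the stretch, at several depths. The mean of cos(2θ) is one for perfect alignment and zero for no net alignment. Random fibrils suggest that she released too soon, whereas buckles and wrinkles suggest that she waited too long.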